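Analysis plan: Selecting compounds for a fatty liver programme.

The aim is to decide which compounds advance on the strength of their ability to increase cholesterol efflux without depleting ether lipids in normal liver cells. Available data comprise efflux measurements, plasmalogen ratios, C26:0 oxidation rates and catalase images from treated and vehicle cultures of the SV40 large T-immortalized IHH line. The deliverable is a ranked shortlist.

Ranking against vehicle would ordinarily suffice, but IHH lacks the PTS2 import receptor PEX7 and is already plasmalogen deficient, despite normal catalase and β-oxidation. Compounds that deplete plasmalogens could therefore look harmless.

We will reassess depletion in control skin fibroblasts, using dimethylacetal to methyl ester ratios. HepG2 can be very low in plasmalogens, so we will use it to confirm efflux only if our stock compares well with fibroblasts. IHH efflux rankings will remain provisional, since the deficiency's effect on them is unmeasured. Because the evidence concerns one stock, we will check ours for diffuse thiolase alongside punctate catalase.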